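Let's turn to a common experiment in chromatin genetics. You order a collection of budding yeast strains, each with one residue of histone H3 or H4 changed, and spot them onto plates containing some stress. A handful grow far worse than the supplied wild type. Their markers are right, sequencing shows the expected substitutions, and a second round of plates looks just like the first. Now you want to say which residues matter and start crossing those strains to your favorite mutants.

What did that second round tell you? Only that the same stock behaves the same way twice. It may have picked up other mutations, or become diploid. A diploidized stock keeps its markers and mates happily, but with a haploid partner it makes a triploid. Many spores die, and you think you have discovered synthetic lethality.

So before any cross, measure DNA content by flow cytometry, with known haploids and diploids alongside.

Then comes the part I most want you to remember: make the mutation again. Integrate the marked cassette at one H3-H4 locus of a fresh haploid, confirm it by PCR and sequencing, and cross in the deletion of the other locus. Make your wild type the same way. Check ploidy, freeze several independent isolates, and test them with and without stress.

Plenty of phenotypes may hold up, and I can't give you a failure rate. But even a striking one can disappear, and a healthy mutant can turn out sick. Credit the residue once the phenotype recurs and segregates with the allele.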